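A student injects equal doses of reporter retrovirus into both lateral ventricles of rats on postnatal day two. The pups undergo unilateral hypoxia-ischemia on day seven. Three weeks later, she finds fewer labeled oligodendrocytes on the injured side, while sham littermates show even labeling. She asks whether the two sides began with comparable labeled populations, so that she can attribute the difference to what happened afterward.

1. What would most people try first? They would compare counts between hemispheres, assuming similar numbers of labeled founders.

2. When does that assumption fail? It fails when virus is given shortly after injury, while dividing progenitors are depleted. The damaged side then probably starts with fewer labeled cells, despite its expanding stem cells.

3. Does it fail here? No. Labeling preceded injury by five days, when both sides were intact. She should run the ordinary paired comparison and conclude that injury reduced the surviving oligodendrocyte output of comparable starting populations.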